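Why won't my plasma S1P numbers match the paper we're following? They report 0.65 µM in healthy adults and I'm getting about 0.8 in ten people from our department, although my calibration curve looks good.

Most likely nothing is wrong. Both 0.65 and 0.8 µM are ordinary values for healthy plasma, where published averages run from roughly 0.5 to 1.2 µM. A gap of about 23% is unsurprising between laboratories, particularly with ten people from a different population. Look at the paper's standard deviation and your own, and check whether they quote a mean or a median.

If there is a systematic difference, blood handling is the first candidate. Red cells and platelets release S1P, so a delay before spinning, leftover platelets or haemolysis will push it up. Tube type matters too, since liquid citrate dilutes plasma by about 15% or more relative to dry EDTA, which could cover most of your gap. Match their tube and spins if you can. Otherwise, spin within 30 minutes at 1500 to 2000 g for 10 minutes, transfer the plasma well clear of the buffy coat, spin it again at 2500 g for 15 minutes and check that few platelets remain. In citrate, a long, hard first spin (2000 g or more for 20 minutes) may itself raise S1P slightly, though this doesn't hold in every lab, so check with paired tubes as below.

The other candidate is the calibrator stock. A good curve shows that your standards agree with each other, but they can all be wrong by the same factor. S1P is awkward to dissolve, and a weak stock makes every sample read high. Make a fresh one following the supplier's instructions, with warming and sonication as needed, and prepare calibrators in a protein matrix such as 4% fatty-acid-free BSA. Run that matrix unspiked as well, because it can contain some S1P.

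You can check both in one batch. Take paired tubes from three people, process one your way and one exactly as the paper does, and include a standard made from the independent stock. A consistent difference within pairs points to handling, while a standard more than about 15% from its nominal value points to calibration.

If both agree, accept 0.8 µM as your own healthy value and carry on, comparing study samples with controls collected the same way. Freeze plenty of single-use aliquots of pooled plasma now so you can track future batches.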